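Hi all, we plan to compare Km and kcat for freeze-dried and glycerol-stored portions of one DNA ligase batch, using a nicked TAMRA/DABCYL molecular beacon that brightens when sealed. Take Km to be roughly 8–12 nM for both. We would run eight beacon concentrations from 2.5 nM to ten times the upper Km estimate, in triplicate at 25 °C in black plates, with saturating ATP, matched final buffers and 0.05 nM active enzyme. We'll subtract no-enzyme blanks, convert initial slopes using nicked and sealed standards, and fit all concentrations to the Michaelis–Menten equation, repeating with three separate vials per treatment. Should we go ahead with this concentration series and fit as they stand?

Your series runs from 2.5 to 120 nM, which covers roughly 17–24% of Vmax at the bottom and 91–94% at the top. With approximately geometric spacing, eight points will constrain both parameters. The enzyme is only 2% of the lowest substrate concentration, so binding will not deplete free beacon enough to require a tight-binding equation. Ten percent conversion there represents five turnovers and 0.25 nM product, a small signal, but your standards will show whether the reader resolves it.

The labels absorb light as well as reporting ligation, which could flatten the top of the curve and imitate saturation. However, with a TAMRA extinction coefficient of roughly 100,000 per molar per centimetre, 120 nM gives an absorbance of only about 0.012 over a full centimetre, and less in a well. DABCYL adds little, and quenching between separate molecules is negligible at these concentrations. Residual fluorescence from nicked beacon rises with concentration, but your blanks and paired standards account for it. The dyes might also alter ligase binding, making the constants specific to this substrate, but both preparations see the same beacon.

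Glycerol and freeze-drying excipients can change duplex stability, fluorescence and enzyme activity, which matching the final buffers takes care of. The same holds for magnesium binding by ATP, while saturating ATP lets the enzyme readenylate regardless of its state after storage. Some dilute ligase could stick to the plates and lower apparent kcat, but the same protein in the same buffer and plastic should suffer similar losses. Because you normalize to active enzyme, kcat will describe the molecules that survived storage, and the separate vials provide the replication for that comparison.

I see no risk here large enough to warrant changing the design. Go ahead with the series and fit all eight concentrations as planned.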